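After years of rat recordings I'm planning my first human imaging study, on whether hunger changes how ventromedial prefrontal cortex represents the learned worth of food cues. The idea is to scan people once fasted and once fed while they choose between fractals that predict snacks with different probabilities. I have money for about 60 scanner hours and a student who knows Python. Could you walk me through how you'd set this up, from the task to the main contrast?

I'd spend four hours piloting and scan 28 people twice for an hour, a week apart, at the same time of day and in counterbalanced order. Expect about 25 usable pairs, enough for a within-person effect of around d = 0.6. Have everyone fast overnight, then give a standard meal of about 600 kcal before one scan, and collect hunger ratings.

Train the associations before the meal or equivalent wait, so that you measure how hunger changes learned worth without also changing learning. Use six fractals predicting a liked snack or small sums of money at 20, 50 or 80%, with fresh fractals each visit. Money is your control for general arousal. Run three 12-minute runs of about 80 trials, with 2.5 seconds to choose and jittered gaps averaging four seconds. Mix in a third of single-cue trials, because vmPFC also tracks choice confidence, and these give you value without a comparison. After each choice, ask how sure people are that they picked the better option, from 50 to 100%, since response time and difficulty only partly capture this. Withhold outcomes, but honour a few random trials afterwards. If learning itself interests you, use drifting probabilities with feedback and fit a Rescorla-Wagner model instead.

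This region suffers signal dropout, so pilot 2 to 2.5 mm voxels, a TE just under 30 ms, multiband 2 or 3 and slices tilted about 30 degrees from AC-PC, and collect field maps. Your student can use PsychoPy, fMRIPrep and nilearn. Test the task behaviourally first to confirm that fasting shifts choices towards food.

Model cue onsets separately for food and money, modulated by the displayed or chosen cue's reward probability, with response time and choice difficulty as covariates. Using the same probability scale in both sessions matters, since state-specific value ratings could absorb the effect you want. The main contrast is the food value slope, fasted minus fed, minus the same difference for money, averaged within a preregistered, independent vmPFC region. Check that it holds with rated confidence added to the choice trials, both modulators z-scored and neither orthogonalised, in case hunger simply makes people surer about food. Also test the mean food cue response, because hunger could lift all cues without steepening the slope.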